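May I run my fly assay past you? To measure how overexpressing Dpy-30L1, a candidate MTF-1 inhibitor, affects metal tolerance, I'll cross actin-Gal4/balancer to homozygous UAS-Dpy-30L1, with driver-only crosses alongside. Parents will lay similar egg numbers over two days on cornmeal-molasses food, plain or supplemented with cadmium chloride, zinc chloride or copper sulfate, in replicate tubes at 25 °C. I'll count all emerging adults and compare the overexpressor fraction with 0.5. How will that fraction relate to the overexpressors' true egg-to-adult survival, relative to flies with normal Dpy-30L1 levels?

Let me start with the cross. Every egg gets one UAS copy, and half get the driver while half get the balancer, so equal survival gives a fraction of 0.5. The siblings share food, metal dose and crowding, and counting every adult means that slow developers aren't scored as dead. Balancer flies aren't quite wild type, and Gal4 can carry its own cost, but your driver-only crosses measure those effects on each food.

Could ubiquitous overexpression just make the flies frail under any stress? It could, but to distort this measurement it would have to break the link between survival and adult counts. A larva that dies of general frailty is missing from the count just as one that dies of MTF-1 inhibition is. That bears on a later claim about mechanism, while the survival estimate stays valid.

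Now for the arithmetic. If overexpressors survive at r times their siblings' rate, their expected fraction is f = r/(1 + r). Thus 0.5 means equal survival, 0.33 means half, and 0.2 means a quarter.

So the fraction will track true relative egg-to-adult survival, within sampling error, and f/(1 − f) converts it to a survival ratio. Divide that by the corresponding driver-only ratio on the same food to get the effect of overexpression, then compare each metal with plain food to get the change in tolerance.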